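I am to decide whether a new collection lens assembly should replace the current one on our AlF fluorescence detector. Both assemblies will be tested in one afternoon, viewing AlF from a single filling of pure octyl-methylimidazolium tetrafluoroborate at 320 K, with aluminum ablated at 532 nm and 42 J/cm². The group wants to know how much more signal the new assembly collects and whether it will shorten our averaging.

A hasty result could credit the lens with a change that really came from laser drift, so I'll interleave the measurements. Could the liquid mislead me too? That would be a concern if I were changing salts, since the anion can shift AlF yield more than tenfold at similar simulated fluorine exposure, or if I were turning yield into surface composition. Here both assemblies view the same filling at the same fluence and temperature. Its yield cancels in the ratio, and the ordinary comparison is valid.

First, I'll warm up the lasers, let the pressure and temperature settle, and tune to one strong AlF line. Probe energy, detector voltage, delays and integration window will stay fixed. I'll also confirm that the detector remains linear with the brighter assembly.

Second, I'll focus each assembly properly and mark its mounting position so that I can swap them reproducibly.

Third, I'll record blocks with equal shot counts in the order old, new, new, old, and run that cycle at least three times. Each block gets its own off-resonance background, because a lens that collects more fluorescence may collect more stray light too.

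Fourth, I'll subtract the backgrounds, integrate, and divide the mean new signal by the mean old signal within each cycle. The average of those ratios is the collection gain, and their scatter gives me its uncertainty, including the effect of remounting.

Fifth, I'll calculate signal-to-noise for each assembly at equal shot count. If the new one improves it by a factor g, and the noise is independent from shot to shot, the same precision will take 1/g² as many shots.

Nothing here calls for a reference salt or a depth analysis. I'll run the comparison on this one liquid and install the new assembly if its signal-to-noise advantage clearly exceeds the scatter between cycles.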